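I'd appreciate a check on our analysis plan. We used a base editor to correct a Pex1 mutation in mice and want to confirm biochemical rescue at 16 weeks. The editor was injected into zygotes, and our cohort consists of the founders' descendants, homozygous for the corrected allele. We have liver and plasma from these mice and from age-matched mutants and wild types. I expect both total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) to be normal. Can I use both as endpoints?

Yes, use both and predict wild-type levels in liver and plasma. C26:0-LPC becomes misleading when an affected animal receives liver-directed correction. In that setting it can remain elevated for months while total hepatic C26:0 recovers, because the pools differ in their sources and turnover. Your mice inherited the corrected allele in every cell. They have no mutant tissues and never went through a period of deficiency, so that concern does not apply.

Run the three groups together in randomized order, with the usual internal standards. Confirm that each marker separates mutants from wild types, then calculate (mutant − corrected) / (mutant − wild type), with a confidence interval. Expect values near one for both markers. Decide beforehand how close to wild type counts as normal, since a nonsignificant difference alone does not establish equivalence.

If C26:0-LPC comes back high, treat it as a real discrepancy. Check sample identity and assay performance, repeat the genotyping, and sequence the locus for unintended edits that could impair the protein.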